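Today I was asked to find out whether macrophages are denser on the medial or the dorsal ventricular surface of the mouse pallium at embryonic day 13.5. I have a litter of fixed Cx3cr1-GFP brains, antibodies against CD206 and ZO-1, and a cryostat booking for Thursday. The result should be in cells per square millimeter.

What holds these cells once I open the ventricle? Only their own adhesion does. Even on mounted cryosections they come loose, so I could mistake handling losses for anatomy. I'll book the vibratome instead and cut agarose-embedded, unopened brains at about 500 µm. Crucially, I'll embed every slice again straight away, dripping agarose over it and letting it set beneath a temporary coverslip. Then I'll stain in the gel and image clear of both cut faces. Validation is sparse, so I'll compare GFP positions before and after staining.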